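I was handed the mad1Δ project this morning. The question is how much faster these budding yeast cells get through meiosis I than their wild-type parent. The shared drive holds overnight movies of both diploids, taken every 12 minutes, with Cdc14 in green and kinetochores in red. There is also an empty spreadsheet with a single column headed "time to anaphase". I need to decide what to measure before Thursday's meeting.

I must score anaphase I by bulk Rec8 loss, so I need new movies with Rec8-GFP replacing the Cdc14 tag. In mad1Δ, Cdc14 often escapes the nucleolus before kinetochores split, which would exaggerate the acceleration. I will take the first abrupt, lasting Rec8 drop, check that it accompanies poleward separation, and ignore the signal remaining around centromeres.

My spreadsheet also needs separate columns for kinetochore reclustering to splitting and for splitting to Rec8 loss. I expect the mutant to be slower through the first and faster through the second, which a total alone would blur.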